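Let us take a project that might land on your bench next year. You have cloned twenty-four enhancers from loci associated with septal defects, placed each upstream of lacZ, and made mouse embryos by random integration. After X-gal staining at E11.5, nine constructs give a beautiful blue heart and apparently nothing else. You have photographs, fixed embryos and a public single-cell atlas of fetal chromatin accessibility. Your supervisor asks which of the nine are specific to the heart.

You cannot answer yet. Think about what lies immediately below the heart at this age. It is the liver, full of blood and already coloured. That is probably why blue in the liver can go unseen, or be read as part of the heart. Such an embryo need not look doubtful, so you must cut the beautiful ones too.

Begin by giving heart and liver separate scores from your photographs, with liver negatives in pencil. All nine heart constructs go forward for sectioning. To choose among the other fifteen, find each enhancer's strongest overlapping atlas peak, normalise for depth, take logs, and z-score across cell types. Add those that peak in a liver population, counting erythroblasts. Accessibility predicts activity only modestly, so it just tells you where to look.

Now, please underline this: no xylene. Routine wax processing uses it, and it can dissolve the very product you are hunting. Tell the histology staff. Take fixed embryos from 70% ethanol through 80%, 95% and three lots of 100%, then through paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Each bath lasts 20 minutes. I would avoid xylene for dewaxing and mounting as well.

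Cut 5 µm sections spanning both organs. Bright field without counterstain shows you the blue, and haematoxylin and eosin tells you which tissue holds it. You want stain inside liver cells on two sections or more. Examine the round, dark erythroblasts in the sinusoids, since the signal need not be in hepatocytes. Set a nontransgenic embryo alongside, and make sure the heart is still blue.

With random integration, three independent embryos must agree, so cut more if a new domain appears. Report positives over scorable embryos and how you looked. Any negative liver you left uncut is "not detected in whole mount".

How many of your nine will change? The miss rate is unknown, and only your sections will say. Any that do change remain heart enhancers, with liver added.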